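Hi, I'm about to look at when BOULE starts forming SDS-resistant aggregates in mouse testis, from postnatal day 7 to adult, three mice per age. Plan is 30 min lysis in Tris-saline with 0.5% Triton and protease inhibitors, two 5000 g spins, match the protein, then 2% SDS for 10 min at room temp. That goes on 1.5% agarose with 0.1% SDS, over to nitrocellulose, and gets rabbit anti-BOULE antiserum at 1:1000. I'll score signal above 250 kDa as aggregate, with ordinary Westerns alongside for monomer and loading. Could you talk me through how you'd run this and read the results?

Let's sketch what this gel relies on. It was developed for yeast prions, and it needs polymers that stay in a gently cleared lysate, survive room-temperature SDS while ordinary complexes dissolve, and remain recognisable to an antibody. BOULE is largely cytoplasmic and decapsulated testis homogenises easily, so our material suits it. Very large assemblies could pellet at 5000 g, and we can keep the pellets to check, but erasing the signal would require losing nearly the whole size distribution.

Could the antiserum light up something else? That protein would have to be cross-reactive, large even in 2% SDS, and developmentally regulated to mimic an onset. Most complexes fall apart here, and a single large protein should give a compact band rather than a long smear. This is unlikely to dominate, and our ordinary Westerns and day 7 samples, which should contain little BOULE, give us useful checks.

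We should also remember that the testis changes composition. BOULE rises as pachytene spermatocytes appear at around two weeks, so an earlier blank lane may simply lack the protein. That affects our wording, and the monomer blots already address it.

So we can run this as planned. We keep lysates cold until the SDS step, avoid sonication, put all ages on each gel, run it slowly and cool, and use capillary transfer. An adult aliquot boiled with SDS and reductant marks the monomer position, which helps because 250 kDa is only an approximate landmark in agarose. We score a smear well above that monomer, ideally diminished by boiling, as SDS-resistant BOULE. It will most likely emerge with or shortly after BOULE itself, in roughly the second to third week. Abundant monomer before any smear suggests a later assembly step, provided adult lysate diluted to similar BOULE levels still shows one. Calling it amyloid would need structural evidence.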